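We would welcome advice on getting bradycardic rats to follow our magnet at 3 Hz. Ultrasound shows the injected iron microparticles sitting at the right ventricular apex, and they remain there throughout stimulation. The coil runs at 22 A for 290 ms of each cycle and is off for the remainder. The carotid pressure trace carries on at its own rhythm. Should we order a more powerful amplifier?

Your coil rests for only about 43 ms per cycle. That would explain both the excellent retention and the missing beats: the particles probably never relax away from the wall enough to strike it afresh. More power is unlikely to help.

Keep 22 A, but cut the pulse to 40 ms and leave the field fully off for the other 293 ms. Some iron will escape, which is a necessary cost. The explanation is unproven, so make the change without reinjecting. If carotid beats lock on, timing was the fault.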